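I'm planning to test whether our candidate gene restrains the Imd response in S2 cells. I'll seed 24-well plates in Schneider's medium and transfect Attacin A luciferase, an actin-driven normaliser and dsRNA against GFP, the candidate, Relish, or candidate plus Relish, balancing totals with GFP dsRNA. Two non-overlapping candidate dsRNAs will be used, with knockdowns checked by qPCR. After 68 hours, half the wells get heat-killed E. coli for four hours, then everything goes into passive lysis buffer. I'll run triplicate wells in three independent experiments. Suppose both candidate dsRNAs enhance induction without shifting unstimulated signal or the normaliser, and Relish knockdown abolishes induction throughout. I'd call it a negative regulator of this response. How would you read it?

My first question is whether the candidate wells differ from the GFP wells in anything besides the knockdown. Total dsRNA is balanced, so the load on the silencing machinery and the transfection should be comparable. An off-target effect is possible for either candidate dsRNA, but two non-overlapping sequences are unlikely to share one. Competition between dsRNAs could weaken the double knockdown, although qPCR covers that, and abolished induction would show that Relish silencing still works.

Next I wonder about the ratio. A knockdown that slowed growth or reduced actin promoter activity could inflate normalised luciferase, but the normaliser doesn't move. A general increase in luciferase stability or reporter transcription should also raise the unstimulated signal, which doesn't move either. The effect therefore appears specific to stimulation.

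Could the bacteria be acting through another pathway? Heat-killed E. coli is a mixed stimulus, and Attacin A can receive Toll input. However, its peptidoglycan is a direct Imd trigger, and losing induction in the double knockdown argues against a Relish-independent route. S2 cells can respond weakly without ecdysone priming, and four hours is fairly short, but both would threaten the ability to see induction at all. In the outcome you describe, that induction is already there.

That leaves the scope of the claim. Relish dependence doesn't establish whether the candidate acts at the receptor, on Relish itself or on a parallel input that needs Relish, and one time point can't separate a larger response from a faster one. Calling it a negative regulator requires neither distinction.

I would go ahead as planned and read that outcome as you do: the candidate restrains Relish-dependent Attacin A reporter induction by E. coli in S2 cells. I'm fairly confident, since the risk of an artefact producing that whole pattern looks small.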